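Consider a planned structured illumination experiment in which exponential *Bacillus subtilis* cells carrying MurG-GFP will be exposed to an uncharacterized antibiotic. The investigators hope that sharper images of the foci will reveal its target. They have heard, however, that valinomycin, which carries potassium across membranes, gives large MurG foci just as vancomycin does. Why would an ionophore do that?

Valinomycin does cluster MurG, and it also clusters the fluid membrane domains that MurG normally inhabits. In all likelihood, depolarization draws the domains together and the enzyme rides along. Clustered MreB might do the gathering, although valinomycin also stiffens the membrane immediately, and changed lipid packing could act without either MreB or depolarization.

Large foci therefore cannot establish wall inhibition at any resolution. Overlay GFP-MreB images acquired 30 seconds apart, examining only unclustered, membrane-bound signal. Vancomycin stops its motion, whereas valinomycin does not. Base the verdict on that motion, with DiSC3(5) and GFP-MinD together testing depolarization.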